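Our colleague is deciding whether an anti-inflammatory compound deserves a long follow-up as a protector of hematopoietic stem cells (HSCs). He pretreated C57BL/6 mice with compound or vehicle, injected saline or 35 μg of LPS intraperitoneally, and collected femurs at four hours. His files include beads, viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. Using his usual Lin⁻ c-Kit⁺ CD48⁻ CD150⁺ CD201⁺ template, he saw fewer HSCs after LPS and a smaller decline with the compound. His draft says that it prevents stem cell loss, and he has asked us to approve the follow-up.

**Review:** Approval should wait for a reanalysis, because there may have been no loss to prevent. LPS strongly suppresses CD201 on HSCs by four hours, a time when conventional HSC counts are expected to be steady. His template combines two quantities:

Apparent count ratio = total HSC ratio × (CD201⁺ fraction in treated mice ÷ CD201⁺ fraction in controls).

A compound that merely preserved CD201 expression would therefore appear to save cells. Adding Sca-1 while still requiring CD201 would leave the same error.

He should work through all four groups as follows:

1. Exclude dead cells, doublets and lineage-positive cells.
2. Draw the same c-Kit⁺ Sca-1⁺ gate on every sample, and take its CD48⁻ CD150⁺ cells as the final HSC population.
3. Divide HSC events by bead events, multiply by beads added, and divide by the fraction of femoral marrow stained to obtain HSCs per femur.
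4. Tabulate CD201 brightness, percent positive, and positive and negative cell numbers separately, with the threshold taken from a fluorescence-minus-one control.
5. Superimpose the Sca-1 and c-Kit distributions. Where a shift accompanies a changed total, compare counts with and without Sca-1 to investigate progenitor contamination.

If totals agree and only the balance of subsets differs, the supported claim is that the compound limits CD201 downregulation. If the total really falls with LPS and the compound preserves it, he has grounds to pursue protection of phenotypic HSCs. A functional claim would still need transplantation. He should not equate CD201⁻ cells with lost stem cells, since those from unchallenged mice can rebuild multiple lineages and both subsets, despite weaker, more myeloid-biased engraftment.

The evidence that conventional counts stay level is limited and does not cover his compound, so the compound-plus-saline group matters. A short time course through 24 hours would show whether CD201 returns unaided. He should watch for Sca-1 induction inflating those later counts.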